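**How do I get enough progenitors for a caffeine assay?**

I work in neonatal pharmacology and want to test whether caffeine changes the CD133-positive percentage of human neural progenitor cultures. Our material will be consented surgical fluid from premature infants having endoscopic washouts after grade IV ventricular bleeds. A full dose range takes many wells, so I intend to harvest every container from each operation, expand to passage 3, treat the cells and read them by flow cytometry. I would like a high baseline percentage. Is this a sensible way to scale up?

**Best answer:** Build your assay stock from just one container, the syringe of bloody cerebrospinal fluid taken before the washout begins. The later containers do hold some stem-like cells, but expect their cultures to have less than half the CD133-positive proportion, even after expansion. Adding them would probably lower your baseline, and by a different amount for each operation.

Arrange for the surgical team to collect from the endoscope's outflow into a 50 mL syringe, with very little suction, before running any Ringer's solution. Spin this separately at 370 × g for 10 minutes and grow it on Matrigel in neural stem cell medium with EGF, FGF2 and LIF.

Get your numbers by passaging. Seeded at 12,000 cells/cm², the cells double roughly every four days, and their CD133 share holds fairly steady to passage 7. Split treated and vehicle wells from the same flask. If you filled some wells from a washout culture, the source difference could pass for a caffeine effect.

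Little has been published on this, so check untreated cultures of both fluids, matched for infant and passage.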